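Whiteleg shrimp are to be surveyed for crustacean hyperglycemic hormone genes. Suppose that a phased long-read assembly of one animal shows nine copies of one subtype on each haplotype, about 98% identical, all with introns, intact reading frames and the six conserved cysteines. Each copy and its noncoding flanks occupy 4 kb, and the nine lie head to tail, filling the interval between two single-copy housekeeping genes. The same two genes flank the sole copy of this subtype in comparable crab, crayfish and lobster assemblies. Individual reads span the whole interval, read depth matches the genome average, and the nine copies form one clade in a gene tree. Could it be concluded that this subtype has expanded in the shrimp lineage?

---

Are there really nine copies? Sequences that are 98% identical can be collapsed or duplicated during assembly, and alleles can be mistaken for separate genes. Here, though, nine units of 4 kb make about 36 kb, and individual reads cross that entire interval. Both haplotypes agree, and depth is ordinary, whereas one gene wrongly assembled nine times would have its reads spread thinly. I trust the count.

Could they be dead copies or members of another subtype? Introns argue against processed pseudogenes, while intact frames and all six cysteines fit functional hormone genes. The shared flanking genes show that the same locus is being compared across species. Expression is untested, but a claim about gene number does not require it.

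What has the array been doing since it formed? Tandem repeats undergo gene conversion, which overwrites differences between neighbours. Old copies can therefore look nearly identical and form a single clade, so neither observation dates the duplications. Yet conversion only homogenises existing copies, leaving the contrast of nine against one intact. Unequal crossing over can also change the count between generations, so other shrimp might carry seven or eleven. With nine on both haplotypes, however, it is unlikely that the species typically has just one.

Could the ancestor have had an array that the others lost? Crabs, crayfish and lobsters share a branch apart from penaeid shrimp, so one contraction on that branch could explain all three. But that history still requires an earlier expansion to build the array, followed by a collapse to exactly one copy. Expansion on the shrimp branch explains the same observations without the additional loss, and nothing described points to such a loss.

Yes, it is reasonable to conclude that this subtype has expanded by tandem duplication in the lineage leading to whiteleg shrimp. I am very sure of the copy number in this animal and fairly confident about the direction of change.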